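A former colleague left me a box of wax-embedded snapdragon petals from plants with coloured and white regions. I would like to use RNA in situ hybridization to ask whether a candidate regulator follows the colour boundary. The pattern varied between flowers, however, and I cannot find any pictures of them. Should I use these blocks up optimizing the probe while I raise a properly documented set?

Those blocks could answer your question, since they may carry their own record of the pattern. Both magenta and yellow can last into wax sections of snapdragon, being lost only when the slides are dewaxed and processed. New flower pictures would still need matching to thin, distorted slices.

First dry an unstained test section onto a slide and examine it in brightfield, wax intact. Retention has been seen but not quantified, and your colleague's protocol may affect it. Colour should occupy the expected cell layer and recur in adjacent sections, with white regions staying clear.

If it does, the essential job is to get clear photographs of all your experimental sections before dewaxing, using constant camera settings and logging their positions. Then hybridize alongside a sense control and image those fields again. Register the images by anatomical features, trace pigment and signal independently, and compare several flowers. Very small offsets need an estimate of registration error and a check against fresh tissue.

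If the test shows no clean pattern, collect new petals and photograph them with recognizable landmarks.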